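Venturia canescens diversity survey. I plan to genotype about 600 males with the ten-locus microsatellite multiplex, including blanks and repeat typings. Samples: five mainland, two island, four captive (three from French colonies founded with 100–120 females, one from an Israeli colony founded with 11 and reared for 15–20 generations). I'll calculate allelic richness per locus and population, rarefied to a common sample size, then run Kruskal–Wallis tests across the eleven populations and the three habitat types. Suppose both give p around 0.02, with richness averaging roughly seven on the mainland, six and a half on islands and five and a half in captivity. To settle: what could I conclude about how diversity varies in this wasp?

Your Kruskal–Wallis tests would indicate that at least one group differs, so the question is what could produce that difference. On the bench side, poor preservation or extraction carry-over can cause dropout, primers can miss variant alleles, and dyes and polymerase stutter can affect sizing. With a common protocol and repeat typings, these are unlikely to remove a fifth of the alleles specifically in captivity. Males are normally haploid, so null alleles should show as missing peaks. Just rarefy by gene copies, allowing for any diploid males.

The handling step with a much larger effect is colony founding. Eleven singly mated females carry at most about 33 gene copies per locus, against 300–360 for each French colony, and another 15–20 generations of drift will remove more alleles. Rarefaction equalises sample size but cannot undo that bottleneck. The Israeli colony also has a different geographical source, so its history is confounded with captivity.

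Could that one colony be enough? Four captive populations averaging 5.5 sum to 22. If the Israeli colony has roughly three alleles per locus, which is plausible, the French colonies average 6.3, close to the islands and not far below the mainland. Its ten low locus values would enter both tests and could drive both p-values, so their agreement is not independent support.

You could conclude that richness differs somewhere among these samples, but not that captivity or island life generally reduces it. The likeliest reading is one impoverished colony, with broadly similar diversity elsewhere. Show richness for each population and repeat both comparisons without the Israeli colony, matching by locus and treating populations as the habitat replicates. I expect the differences to shrink and probably lose significance. A general captivity effect would need the French colonies themselves to fall below their wild sources.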